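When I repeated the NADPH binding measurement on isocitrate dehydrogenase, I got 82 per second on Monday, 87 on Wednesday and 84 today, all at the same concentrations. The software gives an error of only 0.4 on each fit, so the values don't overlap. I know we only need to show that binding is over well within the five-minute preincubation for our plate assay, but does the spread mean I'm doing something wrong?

No, that is good reproducibility. Your three values average about 84 per second with a standard deviation of 2.5, or 3%, which is as close as you can reasonably expect stopped-flow measurements on different days to agree.

The 0.4 from the software describes only how tightly that particular trace defines the fitted rate. It knows nothing about what changes between days, such as pipetting, the exact NADPH concentration or the cell temperature. A difference of half a degree, or a few percent in concentration, could account for your spread. Fit errors also tend to be optimistic when the signal has been filtered, so there is no reason to expect those intervals to overlap.

For your purpose, the margin is enormous. Even the slowest value gives a half-time of about 8.5 milliseconds, so binding is 99% complete in under 60 milliseconds. Your five-minute preincubation is roughly 5,000 times longer than that. If the plate assay uses less NADPH, binding may be slower, but even a hundredfold drop in rate would have it finished in about six seconds. Mixing and temperature equilibration in the wells will take longer than the binding, so give the plate a brief shake and bring the reagents to assay temperature beforehand.

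I'd report an observed rate of 84 ± 3 per second (mean and standard deviation of three days), give the concentrations and temperature, and state that binding was complete within 0.1 second under those conditions. You don't need any more repeats, so go ahead with the plate assay.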